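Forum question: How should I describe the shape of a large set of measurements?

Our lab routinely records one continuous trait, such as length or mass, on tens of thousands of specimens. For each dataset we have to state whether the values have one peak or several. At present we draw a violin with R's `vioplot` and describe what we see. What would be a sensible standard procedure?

Best answer: Pair `diptest::dip.test(x)` with `DataVisualizations::MDplot` and a fine histogram, and never declare unimodality from one violin bulge. Default `vioplot` may show equal groups roughly 2.5 within-group standard deviations apart as a single mass. Excess smoothing is the probable cause, and neither abundant data nor a textbook bandwidth calculation rules it out. A low dip p-value argues against one mode, provided the values are not heavily rounded.

For subtler mixtures, overlay a Gaussian built from the median and IQR/1.349, treating a flattened summit as a hint only. Verify features with quantiles, the range and D'Agostino's skewness test, and be sceptical of little wiggles.

Sensitivity depends on sample size, group balance and software. Check yours with about 100 simulations per setting at your own sample size, covering one group and two groups 2 to 3 standard deviations apart.

When nothing appears, report "no evidence of multimodality", the functions used and the gap you could have detected. For fewer than 50 specimens, or few distinct values, show jittered points instead.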